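Dual-energy CT is meant to identify and quantify materials from how they attenuate X-rays at two energies. I've been reading that its body-size correction, built for iodine, overcorrects calcium, whose attenuation ratio changes less with size. The general point is that software treats whatever it receives like the material it was tuned on.

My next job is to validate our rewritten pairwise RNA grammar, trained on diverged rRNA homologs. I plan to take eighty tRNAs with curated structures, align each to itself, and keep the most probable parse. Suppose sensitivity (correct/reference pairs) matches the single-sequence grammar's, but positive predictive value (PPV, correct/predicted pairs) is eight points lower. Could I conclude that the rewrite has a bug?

My test cases also differ from the tuning cases in the very quantity being read, so even correct code could misjudge them. Diverged homologs are my iodine, and self-alignments my calcium. The built-in correction is probably a bonus for pairing conserved bases, which every loop base would now collect. I could spend days hunting a fault that isn't there. Unlike the CT setting, this bonus would be spread through learned parameters, so it's easier to change the input than to switch it off.

No, then. Extra pairs with flat sensitivity and PPV about 7–10 points lower are what a working grammar can give on identical sequences, although the evidence is narrow. A large sensitivity loss would send me to the code. I'll keep self-alignment as a control, add partners of 55–80% identity, and score only the targets. With those partners, both measures should rise above the single-sequence values.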